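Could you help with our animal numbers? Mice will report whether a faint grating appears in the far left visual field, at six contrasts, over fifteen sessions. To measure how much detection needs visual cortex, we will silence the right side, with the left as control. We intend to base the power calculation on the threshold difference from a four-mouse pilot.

First consider what that difference contains. You are removing half of a paired system, which changes its balance as well as its input, and when a manipulation disturbs two things, the intended one looks too important. Broad mutations in the protein TDP43 make its droplets seem necessary for RNA splicing because they also remove residues that help splicing separately.

In whisker detection, contralateral silencing can bias mice toward "no" and ipsilateral silencing toward "yes", probably through competing downstream circuits. If vision follows suit, your pilot will promise a large effect and leave you underpowered for the real one. That is only a suspicion, particularly as laboratories disagree.

Give the pilot contralateral, ipsilateral and bilateral silencing, with equal light per site and zero-contrast trials in each. Compare each with laser-off trials, and see whether opposite changes in false alarms cancel bilaterally. If they do, calculate your numbers from the between-mouse variability in bilateral slope loss, aiming to detect a small effect.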